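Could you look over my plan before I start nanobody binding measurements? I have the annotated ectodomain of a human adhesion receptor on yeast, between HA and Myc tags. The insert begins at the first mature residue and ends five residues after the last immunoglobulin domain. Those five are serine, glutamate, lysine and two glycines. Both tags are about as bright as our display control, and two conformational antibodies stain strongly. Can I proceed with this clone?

Yes, use this clone. An annotated ectodomain causes trouble when it brings along an exposed hydrophobic segment, such as a membrane-proximal stretch outside the fold or the native signal peptide. That can dim both tags and nearly abolish conformational binding, and it calls for comparing trimmed versions. Your five extra residues are polar or glycine, and you start at the mature N-terminus, so there is no such segment to remove. Your bright staining agrees.

Proceed in the usual way.

1. Run three independent inductions, with unstained and secondary-only controls.
2. Confirm that the reference antibodies report folding. Heat aliquots for ten minutes at temperatures from about 45 to 75 °C, cool them, and check that binding falls.
3. Titrate each nanobody over a broad concentration range, keeping it in excess over displayed receptor and allowing binding to reach equilibrium.
4. Gate on Myc-positive cells and fit the background-subtracted signal to maximum signal × concentration ÷ (Kd + concentration).

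Report the apparent affinities together with the residue range you displayed.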